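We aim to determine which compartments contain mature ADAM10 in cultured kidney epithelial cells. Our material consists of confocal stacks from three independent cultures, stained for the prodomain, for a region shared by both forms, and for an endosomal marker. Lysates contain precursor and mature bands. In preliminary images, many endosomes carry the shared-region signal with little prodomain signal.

Before classifying endosomes, we will identically stain and image control cells containing precursor but no detectable mature protein on a reducing blot. Fixed precursor may have an inaccessible prodomain, so subtraction could misclassify the entire endosomal pool.

Our primary comparison will be the gap between the antibodies' three-dimensional Pearson correlations with the marker, averaged across three cultures per line. If the gap persists in controls, or no control qualifies, we will assign no isoform. A gap confined to cleaving cells will prompt confirmation by blotting isolated endosomes.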